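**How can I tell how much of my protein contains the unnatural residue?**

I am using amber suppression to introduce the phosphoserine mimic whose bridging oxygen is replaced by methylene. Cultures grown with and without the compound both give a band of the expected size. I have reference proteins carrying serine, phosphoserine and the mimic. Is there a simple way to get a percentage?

Run a Phos-tag gel and stop early, while serine and phosphoserine still travel together. Despite what its pKa suggests, the mimic can lag far behind both, and a run long enough to split that pair can smear its band and hide incorporation. Try 8% acrylamide at 25 mA for 100–120 minutes. This behavior is documented only narrowly, so check it with your references alongside. Blot the entire resolving gel and find the high, compound-dependent band matching your mimic reference. Your percentage is 100 × upper / (upper + lower).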